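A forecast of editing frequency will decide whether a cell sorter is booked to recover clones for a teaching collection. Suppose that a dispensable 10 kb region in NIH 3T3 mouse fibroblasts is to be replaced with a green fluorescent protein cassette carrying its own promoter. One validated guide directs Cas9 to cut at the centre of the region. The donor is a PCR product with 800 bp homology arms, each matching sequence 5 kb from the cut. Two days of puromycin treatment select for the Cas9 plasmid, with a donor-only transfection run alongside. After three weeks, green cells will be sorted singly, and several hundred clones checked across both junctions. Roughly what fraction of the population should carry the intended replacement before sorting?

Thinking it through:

The cut lies 5 kb from either homology arm, and that distance worries me most. Homologous repair begins when a broken end is resected to expose a single strand that can search for a partner. Here the DNA beside the break matches nothing in the donor. Resection must run more than 5 kb to expose an arm, and the long unmatched tail must be removed before that strand can prime synthesis. The other side needs resolving too. Meanwhile, end joining can simply reseal the break, often with an indel that prevents recutting. The few percent I might expect with arms beside the cut could therefore fall by one or two orders of magnitude, or more.

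Could puromycin make up the difference? It removes cells that missed the Cas9 plasmid, so the survivors should be well cut, but it does not select for how they repair. The 800 bp arms are long enough, and losing a dispensable region should cost little, so neither changes my estimate.

Sorting might still help if green mostly meant correct. However, the cassette has its own promoter and can shine wherever it lands. Three weeks will dilute free donor, leaving random integrants and cassettes captured at the cut with the 10 kb still present. The donor-only control cannot reveal that second class, so extra fluorescence with Cas9 would not demonstrate replacement. If, for illustration, 2% of cells were green and 0.01% correct, 300 clones would contain only one or two successes, and could easily contain none.

My forecast is below 0.1% of the population, with about 0.01% as a rough working figure. I am confident that replacement will be rare, though the number could be off tenfold. I would not book the sorter for this design. I would switch to two guides, each cutting at the inner edge of an arm and sparing the donor, and book once both junctions are detectable in the bulk population.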